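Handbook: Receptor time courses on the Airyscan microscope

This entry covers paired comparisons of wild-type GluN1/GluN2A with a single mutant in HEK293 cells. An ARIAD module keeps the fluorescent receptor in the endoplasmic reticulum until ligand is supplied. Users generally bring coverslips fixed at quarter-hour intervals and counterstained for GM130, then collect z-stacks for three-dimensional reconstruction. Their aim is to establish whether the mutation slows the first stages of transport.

A compartment reports transport in fixed images only if cargo builds up inside it. Released GluN1/GluN2A can reach the HEK293 surface within 60 minutes with no detectable buildup in the GM130-positive Golgi. Expect flat overlap even for wild type, and do not count on sharper images to distinguish it from a retained mutant. Use your stacks to measure surface delivery.

1. Cotransfect ARIAD-mNeonGreen-GluN1-1a with untagged GluN2A at 1:2. The fluorophore must be extracellular for antibody access, and the module belongs on GluN1 because tagged GluN2A can escape without ligand.
2. Wait about 24 hours, then release with 1 µM ligand for 60 minutes. On your first run, sample wild type at 0, 30, 60 and 120 minutes to verify that interval.
3. Prepare untreated cells for both genotypes, plus treated cells expressing tagged GluN1 alone. These test retention and should have essentially no surface label.
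4. Fix for seven minutes in 4% paraformaldehyde. Leave cells unpermeabilized to keep antibodies away from internal receptors. Label with anti-mNeonGreen and a spectrally separate secondary, then refix.
5. Capture whole cells and divide background-subtracted antibody signal by native mNeonGreen fluorescence, which corrects for expression. Normalize to released wild type.
6. Aim for 50 or more cells per condition over independent transfections. Model log values with genotype and ligand as factors to separate release from baseline differences.
7. Compare with steady-state surface expression, since a similar deficit supports an early defect. Add an antibody-uptake assay if faster internalization could explain the loss.

Support for the flat curve is limited, and results vary among laboratories. Test it by dividing mean receptor intensity inside the GM130 mask by that outside, with GluN1/GluN3A at 0 and 30 minutes as a positive control. Use a Golgi endpoint only if your own wild-type cargo rises. Flatness does not prove Golgi bypass, because rapid passage or a small exported fraction would look similar.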